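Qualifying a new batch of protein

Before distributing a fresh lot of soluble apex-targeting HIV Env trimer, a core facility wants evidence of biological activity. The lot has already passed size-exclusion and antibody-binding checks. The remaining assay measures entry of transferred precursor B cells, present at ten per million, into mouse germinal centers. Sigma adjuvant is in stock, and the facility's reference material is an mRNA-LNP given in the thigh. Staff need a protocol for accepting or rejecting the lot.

Base the decision on intraperitoneal injection and the splenic response. Copying the reference material's route risks discarding good protein, because a dose of apex trimer in Sigma adjuvant that primes through the peritoneum may recruit almost no rare precursors from muscle.

For each mouse, combine 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant. Mix for 25 minutes or longer and inject the full volume one day after transfer. Spleens show early priming on day 8, but use day 13 when comparing with the reference group's inguinal nodes. Score the donor share of germinal center B cells, and confirm that these cells bind the trimer but not its epitope knockout. Any intramuscular protein group serves only as an added control for route.

Before failing a lot, measure epitope-specific serum IgG and run an intraperitoneal positive control at about 100 precursors per million. Host germinal centers cannot show that the apex arrived intact. This guidance rests on a single trimer and adjuvant, so try both routes whenever the formulation changes.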